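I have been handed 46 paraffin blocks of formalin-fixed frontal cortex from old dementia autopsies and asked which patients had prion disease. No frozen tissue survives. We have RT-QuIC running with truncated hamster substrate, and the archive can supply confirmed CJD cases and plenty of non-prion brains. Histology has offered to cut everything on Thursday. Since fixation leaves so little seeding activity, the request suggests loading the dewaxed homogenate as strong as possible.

Strong loading will probably amplify, since dewaxed brain shows little inhibition. My worry is that negatives can also react at 10⁻² and 10⁻³. That varies between laboratories, so I need to see how ours behave.

Thursday's cutting comes first. I'll request one new blade to trim each block's face and another to take the sample. Prions carried between blocks could survive every repeat I run.

Then I'll titrate confirmed cases, including weak ones, and three dozen negatives from 10⁻² to 10⁻⁸, matching formic acid treatment. Reactive negatives get cleanly recut and retested before I decide anything, or I might sacrifice sensitivity just to dilute away contamination.

I'll fix whichever dilution separates the groups best, trying 10⁻⁴ first (our 10% homogenate diluted 1:1,000). A positive needs at least two of four wells rising and an average peak fluorescence above the negatives' mean plus five standard deviations. I'll verify that on separate known blocks.

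A lone well means running four more, judging all eight, and recutting if suspicious. Anything reacting only when concentrated goes for immunohistochemistry.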